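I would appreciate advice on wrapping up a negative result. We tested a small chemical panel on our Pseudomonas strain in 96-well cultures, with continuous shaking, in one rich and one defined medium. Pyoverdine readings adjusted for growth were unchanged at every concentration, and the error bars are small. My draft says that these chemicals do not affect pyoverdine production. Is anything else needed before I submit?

That sentence needs one more experiment, in well-aerated flasks. Even shaken wells can limit oxygen and hold down pigment production. A chemical can look inert there yet cut output by a quarter, or well over half, in a flask. The evidence is too thin to predict whether your strain behaves this way.

Choose one of your media, fill Erlenmeyers to a tenth of capacity and shake at roughly 180 rpm. Include the whole panel, since flat data offer no shortlist, using the top screened concentrations that allow normal growth. Set up matching plates from the same starter cultures, with separate solvent controls and at least three biological replicates per format.

Sample at similar growth phases. Subtract chemical-only blanks from supernatant absorbance at 405 nm, divide by density, and express each treatment relative to its own control, with a confidence interval. Weaker control production in plates suggests that the wells are limiting.

If both formats rule out meaningful change, say so and name the conditions. If they differ, present both and add dose responses in the responsive format. To submit now, add "in microplate cultures" to your claim.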